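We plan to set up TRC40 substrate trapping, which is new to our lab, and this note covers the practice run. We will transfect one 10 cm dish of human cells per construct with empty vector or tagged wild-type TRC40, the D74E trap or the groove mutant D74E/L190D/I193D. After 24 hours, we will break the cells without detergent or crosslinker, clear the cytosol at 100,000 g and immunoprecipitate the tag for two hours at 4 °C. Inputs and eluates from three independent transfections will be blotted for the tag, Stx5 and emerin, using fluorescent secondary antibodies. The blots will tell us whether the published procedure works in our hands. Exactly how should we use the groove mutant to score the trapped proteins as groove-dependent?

What should I compare the groove mutant with? D74E is its proper partner, since the two differ only by the groove substitutions. Wild type shows whether trapping enriches substrates, and empty vector defines background.

Could the groove mutant lose prey for another reason? Two aspartates in a hydrophobic surface might reduce its expression or solubility, so less prey could simply mean less bait. The tag blot tests this, and fluorescence allows a correction within its linear range. Subtler misfolding remains possible, but excluding it is beyond what a practice run of an established control needs.

Should I also divide by prey in the input? Here I need care, because the cytosol is itself affected by the construct. Stx5 and emerin normally reside in membranes, which the 100,000 g spin removes. D74E should hold them in the supernatant, whereas the groove mutant should not. Dividing by cytosolic input could therefore cancel the very effect I want, so I would read the inputs separately.

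Could the handling mislead me? There is no detergent at lysis to strip substrates from the groove, provided the washes also omit it, and no crosslinker to fix chance neighbours. Binding after lysis is possible, but could still be groove-dependent.

So how would I score it? For each transfection, I would subtract the empty-vector signal from each eluate prey band, divide by the tag signal in that eluate, and express the groove mutant as a fraction of D74E on the same blot. I would call a protein groove-dependent if D74E enriches it over wild type and the groove mutant returns it towards background in all three replicates. My one precaution is to require roughly comparable bait recovery, since normalisation cannot rescue an undetectable band from a poor pulldown. I am fairly confident that both Stx5 and emerin will pass.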